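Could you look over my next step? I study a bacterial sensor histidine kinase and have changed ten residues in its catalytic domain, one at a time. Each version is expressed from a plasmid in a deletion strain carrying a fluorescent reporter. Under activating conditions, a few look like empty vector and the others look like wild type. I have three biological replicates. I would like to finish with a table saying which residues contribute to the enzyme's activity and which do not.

Most people would first add replicates and a Western blot, then mark the normal-looking positions as unimportant. Neither addition justifies that call. A fraction of normal kinase activity can drive the whole response, so a badly impaired protein can be abundant and give wild-type fluorescence every time.

Measure autophosphorylation directly, starting with the mutants that look normal. Purify them alongside wild type and a control with alanine at the phosphoaccepting histidine. Incubate equal amounts with [γ-32P]ATP, sampling while wild-type labeling is still linear. Run SDS-PAGE, then quantify label by autoradiography and protein by Coomassie staining. Do this at least three times.

Fit background-subtracted label per protein against time, and divide each mutant's slope by the wild-type slope. Set a cutoff outside the scatter among wild-type preparations. One half is a sensible, though arbitrary, start.

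Below the cutoff, the residue matters even if fluorescence was normal. Write "unimportant under these conditions" only when both assays are normal. Leave a mutant unresolved if its confidence interval crosses the cutoff, or if it labels normally but fails in cells.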